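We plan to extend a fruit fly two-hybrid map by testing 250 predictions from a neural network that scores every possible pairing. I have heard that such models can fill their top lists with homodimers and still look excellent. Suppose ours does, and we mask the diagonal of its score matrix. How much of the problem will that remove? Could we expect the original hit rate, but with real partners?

Masking removes every self-pair from your list, but it does not guarantee the original hit rate. The partner yield may be low or high. Your network might have good partners further down, or its skill might lie mainly in recognizing self-interactors.

The extreme case is known from a human map, so begin by counting self-pairs in your fly top 250. If they are common, exclude them and the training pairs from the candidates, and delete self-interactions from the held-out positives. Take a fresh top 250 and recalculate precision and the area under the precision-recall curve. Treat any rival model identically, and assess self-pair predictions on their own.

Check the new list for hubs and dominant families, and compare it with ranking by the product of the two proteins' training interaction counts. At the bench, include known positives and random pairs, and report positives/(positives + negatives) for each pair type.

Try the masked list first, and base your expectations for partners on its own results.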